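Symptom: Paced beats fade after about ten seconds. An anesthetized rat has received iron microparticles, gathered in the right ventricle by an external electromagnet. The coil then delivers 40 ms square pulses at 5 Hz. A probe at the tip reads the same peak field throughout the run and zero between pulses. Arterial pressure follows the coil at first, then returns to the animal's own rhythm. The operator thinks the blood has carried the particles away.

Likely cause: Washout is the right working diagnosis.

The waveform is to blame when a holding current, a magnetized core or a short off-time keeps loose particles against the wall. They apparently cannot loosen and strike again, so capture is nearly absent from the outset. Here the measured field is zero for most of every cycle, and the same pulses paced the heart at first. The unchanged peak also rules out a weakening coil.

Action: Proceed with the usual check for particle loss.

1. Measure the duration of capture on the pressure trace, since the pulses distort the ECG. A few seconds to about twenty is ordinary in a rat.
2. Confirm that steady collection ran throughout injection and for 30–60 seconds afterward.
3. If you need direct evidence, freeze some hearts before pacing and others afterward, with a magnet in place, and compare the iron in unwashed cryosections. Fading alone does not prove washout.

Keep the present pulse settings, and schedule your measurements for the first seconds of each run.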